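Under the microscope, the gene regulator YAP1 can fill a nucleus, yet be largely missing once nuclei are isolated. It slips away during lysis and washing, while tightly bound histones stay and make the preparation look sound. Separation can undo weak associations while sparing the sturdy ones chosen as controls.

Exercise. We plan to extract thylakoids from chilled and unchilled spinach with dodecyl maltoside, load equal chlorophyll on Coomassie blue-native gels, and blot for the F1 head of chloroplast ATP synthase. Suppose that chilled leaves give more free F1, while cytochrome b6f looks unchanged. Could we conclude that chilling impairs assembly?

Solution. The inference requires the parts to stay together throughout separation, since anything detached looks as though it was never attached. F1 is our YAP1, and cytochrome b6f, like the histones, vouches only for itself. Coomassie can detach mitochondrial F1 from its membrane base, Fo, and might do likewise in chloroplast extracts. Chilled leaves could therefore contain fully assembled enzyme that merely breaks more readily.

Measure assembly by high-resolution clear-native PAGE. Omit Coomassie from samples and buffers, and supply charge with 0.05% deoxycholate and 0.02% dodecyl maltoside at the cathode. Changing detergent while retaining dye leaves the question open. Run a chilled extract by both methods: if the dye is responsible, the excess F1 should disappear without it.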